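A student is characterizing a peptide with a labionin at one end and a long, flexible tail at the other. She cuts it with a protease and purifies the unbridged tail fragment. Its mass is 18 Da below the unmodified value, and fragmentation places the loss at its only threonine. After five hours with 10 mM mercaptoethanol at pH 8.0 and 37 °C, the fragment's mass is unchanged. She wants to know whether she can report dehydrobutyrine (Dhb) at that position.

Question 1. Should she have expected much addition?

No. Dhb can become markedly reactive when it is held within a labionin ring next to the central residue, probably because the ring distorts it. Her purified fragment contains no ring. Its Dhb should behave as an ordinary weak Michael acceptor, giving little or no adduct under mild conditions.

Question 2. How should she make the assignment?

She should use the usual mass evidence. She checks that the intact fragment is 18.01 Da lighter than predicted, then finds consecutive fragment ions separated by 83.04 Da where threonine would give 101.05 Da. She also checks that the species elutes separately from the unmodified tail, which excludes water loss in the ion source. If these agree, she can report Dhb.

Question 3. How could she add chemical confirmation?

She can use more thiol, a higher pH and a longer incubation, alongside a blank without thiol. She then looks for a gain of 78.01 Da and locates it by MS/MS. Needing stronger conditions is normal for Dhb in an open chain.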